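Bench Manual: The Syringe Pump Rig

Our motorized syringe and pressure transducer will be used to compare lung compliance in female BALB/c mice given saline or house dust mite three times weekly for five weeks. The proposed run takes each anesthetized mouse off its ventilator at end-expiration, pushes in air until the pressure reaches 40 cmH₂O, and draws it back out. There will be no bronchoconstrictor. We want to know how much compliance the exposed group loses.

The run begins at end-expiration, when the lungs still contain air. That makes it a partial loop, even though it climbs to 40 cmH₂O. In this mouse model, partial loops show only a small loss of compliance soon after exposure, and oscillometry shows almost none. Full-range loops reach the same peak from degassed lungs and show a loss of around a third. The essential change to our run is therefore its starting state.

1. Build the experiment around full-range compliance as the primary outcome, because the proposed run alone could make the groups look much alike.

2. Reserve the rig for three days after the final exposure. By day ten, only about half the deficit is left.

3. Check that the pump and transducer cover −10 to 40 cmH₂O without leaks. The loop needs that whole span, and escaping air would be counted as lung volume.

4. Record the partial loop as proposed, along with any other mechanics. After five weeks it can reveal modest changes, particularly in the shape of the curve.

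5. With the mouse deeply anesthetized, ventilate with pure oxygen and close the tracheal stopcock to let the oxygen be absorbed. The animal does not survive degassing, which is why the other recordings come first.

6. Keep air from entering before the pump starts, so that the lungs begin empty. Drive them up to 40 cmH₂O, then withdraw to −10 cmH₂O.

7. Obtain compliance as volume change divided by pressure change, treating every animal's curve identically. Compare groups within each loop type, since inflation history changes the quantity measured.

8. Restrict each conclusion to its loop, because a full-range deficit does not demonstrate that the tissue has stiffened or that normal breathing suffers. Enter the two results in separately named columns, and base the main comparison on the full-range column.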